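"No change in signal, so no activity" can be a bad reading of a receptor assay. Some receptors stimulate and inhibit production of the messenger cAMP at once, and adding more receptor strengthens both actions. Pharmacologists uncover them by blocking each pathway in turn.

The general point is that a net value can be small although its ingredients are large, and varying the dose need not reveal them.

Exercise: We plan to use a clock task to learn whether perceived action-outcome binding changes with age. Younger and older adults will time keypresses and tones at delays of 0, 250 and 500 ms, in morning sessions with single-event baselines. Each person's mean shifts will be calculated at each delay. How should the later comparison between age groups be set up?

Solution: Each score is already a net value, so the group comparison inherits whatever it conceals. In place of two pathways we have two types of trial, those reporting the requested event and those reporting its partner. The first type waters down the second, leaving a small inward shift of about the error probability times the delay.

Delay resembles receptor dose, because an orderly trend does not identify its source. Someone who errs on 2% of trials shows about 5 ms at the middle delay and 10 ms at the longest. At 6%, these become 15 and 30 ms. An age difference in mistakes could thus be published as an age difference in perception.

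Means cannot separate the two, and we have no blocker for mistakes, so the separation must be done by modelling before groups are compared. Set each person's sensory distributions from baseline. Fit their single-trial reports with a null model, a wrong-event mixture and causal-inference models, and rank these by AIC. For each age group, report error probabilities and counts of best-fitting models. Specify in advance that the age comparison will be run with and without participants who favour the mixture.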